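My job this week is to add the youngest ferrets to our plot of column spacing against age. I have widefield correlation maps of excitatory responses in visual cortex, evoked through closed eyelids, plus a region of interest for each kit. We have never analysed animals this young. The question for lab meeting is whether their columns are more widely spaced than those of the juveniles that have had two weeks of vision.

What would I get if these kits had no columns? Probably a respectable, longish wavelength, since the wavelet can latch onto the edges of a broadly correlated region. That would look just like wider spacing. So I'll first push a flat map through every animal's own region with identical settings, swapping in a nonperiodic decay with matched noise if we subtract the mean. Each age gets a paired test of real versus flat. I'll compare ages only if both differ from flat and show repeating patches. A match would leave evoked spacing unresolved and say nothing about spontaneous activity.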